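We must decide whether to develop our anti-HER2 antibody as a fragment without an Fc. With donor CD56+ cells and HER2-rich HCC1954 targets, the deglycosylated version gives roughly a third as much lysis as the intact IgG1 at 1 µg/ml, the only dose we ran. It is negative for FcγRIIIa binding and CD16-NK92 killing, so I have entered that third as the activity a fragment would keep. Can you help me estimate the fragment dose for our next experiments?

You cannot set a dose from that number, because a fragment might keep none of the activity. Some of the lysis is natural killing, and the rest may still require the Fc. Primary cells can be sensitive enough to respond to deglycosylated IgG that fails both your screens. A curve displaced about 200-fold, reaching around 40% of parent lysis at your dose, is plausible, though evidence across antibodies is thin.

First, titrate intact and deglycosylated IgG within each donor, in tenfold steps from 0.0001 to 1,000 ng/ml. Include purified F(ab')2 at matching molarities.

Second, subtract the lysis in antibody-free effector-plus-target wells from every curve. Add CD16 blockade and antibody-treated targets without effectors at the upper doses.

Third, check for remaining glycosylated IgG, since about 0.5% could produce a similar displacement.

If deglycosylated killing disappears with blockade and F(ab')2 stays at baseline, this assay gives no support for a cytotoxic fragment at those doses. If F(ab')2 reproducibly exceeds baseline, choose your doses from its own curve.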